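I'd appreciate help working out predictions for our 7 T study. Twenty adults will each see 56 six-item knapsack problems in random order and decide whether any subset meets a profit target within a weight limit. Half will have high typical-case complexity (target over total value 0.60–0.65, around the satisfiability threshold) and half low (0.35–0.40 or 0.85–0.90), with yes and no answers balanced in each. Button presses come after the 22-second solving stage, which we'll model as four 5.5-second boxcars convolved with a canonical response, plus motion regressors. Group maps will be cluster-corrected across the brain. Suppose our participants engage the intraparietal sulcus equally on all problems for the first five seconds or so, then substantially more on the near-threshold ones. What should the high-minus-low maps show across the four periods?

The haemodynamic response peaks about five seconds after neural activity, which might seem to push the effect one period later. Convolving the boxcars already accounts for that delay, however, so their coefficients refer to the timing of neural activity. Adjacent regressors will be correlated, reducing precision, and a regional response that differs from the canonical one by a second or so could leak a little signal between periods. Moving the effect by a whole period would require a mismatch of several seconds, which is unlikely in healthy parietal cortex. Divergence at five rather than 5.5 seconds likewise contributes little to the first estimate.

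Another consideration is that a different definition of complexity might identify different regions. That bears on how widely the findings generalise, but it cannot overturn this prediction, because the assumed activity differs between exactly the categories being contrasted. Yes and no answers are balanced, and the two low-complexity bands bracket the high band, so simple effects of answer or target ratio should largely cancel.

The high-minus-low map should therefore show little or no intraparietal difference in the first period, from 0 to 5.5 seconds, even though the region is active in both conditions. Positive intraparietal clusters should appear in the second period, from 5.5 to 11 seconds, and persist through the third and fourth as long as the extra engagement continues. A substantial effect should plausibly survive correction with twenty participants and 28 trials per condition. Contrasting the later periods directly against the first would test the delayed onset.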